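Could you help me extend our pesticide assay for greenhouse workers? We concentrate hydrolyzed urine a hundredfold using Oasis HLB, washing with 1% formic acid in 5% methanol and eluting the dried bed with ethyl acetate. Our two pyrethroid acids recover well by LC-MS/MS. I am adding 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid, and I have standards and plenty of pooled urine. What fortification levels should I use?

Choose the sorbent before the levels, because these two additions may need different ones. In your procedure, expect only about a tenth of the phenolic acid to reach the extract. Your present acids lack its phenol group and are poor guides. Bond Elut Plexa can recover it essentially completely, but may lose most of the 5-hydroxy-imidacloprid, which does well on HLB. These expectations have little replication behind them, so verify them as follows.

1. On each sorbent, extract pooled urine as blanks, as three portions fortified beforehand and as three fortified after extraction. Include every old and new analyte, using labeled analogs for any already in the pool.
2. Divide the area for fortification before extraction by the area for fortification afterwards, and multiply by 100. Investigate interference if this recovery is far above 100%.
3. Keep the load effluent and wash, and collect a second elution in methanol or ammoniated methanol. Material in the effluent or wash was poorly retained. Material in the second eluate was not released by ethyl acetate.
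4. Address major losses through the sorbent or eluent. HLB may work with a methanolic or basic eluent, so that is worth testing. If nothing suits both compounds, favor the one needing more sensitivity and give the other its own labeled standard. Heavier fortification would leave the workers' samples just as hard to measure.
5. Increase the wash methanol five percentage points at a time, staying below the strength at which any analyte falls.
6. Confirm precision at low concentration. In both dilute and concentrated urines, calculate the matrix factor as post-extraction spike area divided by solvent standard area. At your concentration factor, suppression can remove nine tenths of the signal even with full recovery.
7. Set levels from fractional recovery multiplied by matrix factor. If each were 0.1, for example, you would see just 1% of the solvent response.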